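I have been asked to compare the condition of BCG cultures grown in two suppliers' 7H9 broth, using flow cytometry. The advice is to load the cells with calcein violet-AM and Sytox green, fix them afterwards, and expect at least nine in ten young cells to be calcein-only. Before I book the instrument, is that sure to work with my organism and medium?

No, it isn't certain. Young, chemostat-derived *M. tuberculosis* H37Rv in shaken CMM Mod2 does read about 90–95% calcein-only, but BCG in 7H9 lies outside that evidence. I'll take the figure as my working expectation. If I simply assumed that waxy, fixed cells stain badly, I could mistake a faulty preparation for a poor broth.

Both dyes will go in for an hour at 37°C in the dark, with the calcein freshly dissolved. Then I'll pellet the cells and fix them in 4% formaldehyde in HBSS for 30 minutes. Unstained cells give me the calcein cutoff, stained young cells give me the live gate's Sytox edge, and stained heat-killed cells give me the dead gate.

My flasks also need to be the same age, because H37Rv shifts towards double-positive after about four days, even while colony counts climb.

My first booking will be for young cells, killed cells and a 1:1 mix. I expect roughly 90%, almost zero and 50% live. A miss sends me to the gates, culture age, dye freshness and clumps. Once those tubes agree, I'll compare the broths on day two.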